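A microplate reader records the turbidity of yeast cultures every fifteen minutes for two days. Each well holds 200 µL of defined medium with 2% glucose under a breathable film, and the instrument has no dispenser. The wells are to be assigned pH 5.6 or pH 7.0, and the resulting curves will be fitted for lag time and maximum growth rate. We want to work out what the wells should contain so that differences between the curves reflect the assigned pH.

Growth on ammonium releases acid, while growth on urea removes a little. Approximately,

pH fall = (acid released − acid removed) / buffer capacity.

Enlarging the denominator distorts the curves, because even about 35 mM citrate-phosphate lengthens lag at neutrality. Using only urea makes the numerator negative and can slow growth. We therefore shrink the numerator by supplying 2.5 g/L each of ammonium sulfate and urea.

Dilute Na₂HPO₄ and citric acid then suffice, at 11.6 and 4.2 mM for pH 5.6, or 16.5 and 1.8 mM for pH 7.0. Adjust and filter the media. The pH evidence comes from flasks, so sample spare wells.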